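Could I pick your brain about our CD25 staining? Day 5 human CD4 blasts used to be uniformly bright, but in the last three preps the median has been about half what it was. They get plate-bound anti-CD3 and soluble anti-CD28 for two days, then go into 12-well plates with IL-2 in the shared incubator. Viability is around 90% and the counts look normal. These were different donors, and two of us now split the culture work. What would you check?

My first suspect is a difference in how the two of you handle the cells after day 2, especially IL-2 and density. By day 5, CD25 depends heavily on IL-2 and can fall while counts still look normal. Check who ran each dim prep, then watch each other do a transfer, including how hard you break up clumps. Agree on one routine, such as 0.5 million cells/mL with fresh IL-2 at 50 to 100 IU/mL every two days, dosed for the whole volume. Replace any old or refrozen IL-2.

Next comes weaker activation, so compare antibody lots, plate type and coating. A usual coat is 1 to 5 µg/mL anti-CD3 in protein-free PBS overnight at 4°C, with 1 to 2 µg/mL soluble anti-CD28.

Measurement drift is the quickest to exclude. Check the cytometer QC history and stain frozen blasts from a good prep, if available, with current and fresh antibody. If the whole peak has shifted, suspect staining or IL-2, whereas a separate negative population suggests incomplete activation.

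Then split one donor between you, each using old and fresh IL-2, and stain together on days 2 and 5. Dim cells on day 2 implicate activation, while a later gap points to feeding or handling. If everything stays dim, try CD3/CD28 beads and your previous serum lot, and check the incubator's CO2 and temperature independently.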